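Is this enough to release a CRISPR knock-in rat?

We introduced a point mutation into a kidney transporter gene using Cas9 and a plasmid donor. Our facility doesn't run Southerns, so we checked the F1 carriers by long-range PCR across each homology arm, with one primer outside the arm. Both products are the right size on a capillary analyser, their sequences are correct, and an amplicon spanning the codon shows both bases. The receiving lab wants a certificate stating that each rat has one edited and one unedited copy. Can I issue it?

Measure the copy number at the edited site before you sign. Junction PCR, like a Southern blot, describes only local structure. If repair produced a tandem duplication extending beyond your outer primers, one chromosome could hold both an edited and an unedited copy, each with perfect flanks. You expect unedited sequence from the other chromosome anyway, so nothing would look wrong. There is too little evidence to quote a rate for this, but you can check with your existing DNA.

1. Run digital PCR on F1 carriers and wild-type rats of the same strain. Place the target close to the edit, in sequence common to both versions, and use a two-copy reference elsewhere.

2. Compute copies as 2 × (target/reference in the F1) ÷ (target/reference in wild type). Two copies, split 1:1 by allele-specific probes, support your certificate. A retained normal copy gives three, with unedited outnumbering edited 2:1. Don't substitute Sanger peak heights, which are too imprecise.

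3. Alternatively, breed the allele to homozygosity or over a deletion of the region, and confirm that unedited sequence is gone. If homozygotes seem to be missing, check dosage before blaming lethality, because those with a duplication would type as heterozygotes.

If the result is clean, issue the certificate. Otherwise, continue.

4. Sequence the genome, preferably of a homozygote, where this duplication would double the depth and leave roughly 50% edited reads. Coverage edges and junction reads give its size and orientation. Note any additional genes it includes, even within introns.

5. Work out which repeat is edited by sending samples for pulsed-field Southern blotting, using a rare site unique to the engineered copy and sizes predicted for each arrangement.

6. Sequence cDNA from homozygous kidney and quantify both protein forms by mass spectrometry with labelled peptides, since total expression may look normal.

While you wait, certify only that the edit is present and both junctions match the design.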